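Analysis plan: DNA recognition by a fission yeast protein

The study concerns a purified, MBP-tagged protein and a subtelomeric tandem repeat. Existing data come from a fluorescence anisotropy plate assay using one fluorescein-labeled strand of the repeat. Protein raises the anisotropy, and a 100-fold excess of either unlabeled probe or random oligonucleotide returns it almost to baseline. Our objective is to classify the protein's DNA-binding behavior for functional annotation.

Interpretation of existing data. The competition wells will not determine the classification. Under limiting protein and saturating probe, the bound signal remaining is roughly 1/(1 + x/r), where x is fold excess and r is competitor Kd divided by probe Kd. A tenfold preference would leave only 9% at our dose. These wells also say nothing about the opposite strand, which may be the preferred target.

Primary comparison. We will determine affinities directly for the forward strand, reverse strand and duplex, each alongside a scramble of identical length and composition. A secondary series will vary repeat count at fixed length to identify the plateau and avoid a false negative from too few copies.

Acquisition. Biotinylated DNAs will be immobilized for surface plasmon resonance at approximately 60 response units apiece. Runs will comprise a blank and doubling protein concentrations from 50 to 800 nM, with 180 seconds of association and 600 of dissociation. We will revise concentrations to bracket each Kd.

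Estimation. Equilibrium responses will be fitted to R = Rmax × P/(Kd + P), with P denoting protein concentration. Where simple kinetics fit, koff/kon may be used instead. Because repeats contain multiple sites, preferences will be stated as ratios of apparent Kd values. DNAs binding too weakly to fit will receive a lower bound on Kd.

Controls. MBP alone must not bind, and any available binding-site mutant should bind less. Disagreement between instruments, which could reflect buffer or immobilization, will prompt a new anisotropy experiment with the tightest-binding DNA, subsaturating protein and a competitor dilution series.

Reporting. We will call binding nonspecific among these sequences only if affinities are similar throughout. We assume neither outcome, because evidence on how often competition masks selectivity is thin. The interim annotation will record DNA binding, competition by excess unrelated DNA, and unknown preference. No result here will establish localization in cells.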